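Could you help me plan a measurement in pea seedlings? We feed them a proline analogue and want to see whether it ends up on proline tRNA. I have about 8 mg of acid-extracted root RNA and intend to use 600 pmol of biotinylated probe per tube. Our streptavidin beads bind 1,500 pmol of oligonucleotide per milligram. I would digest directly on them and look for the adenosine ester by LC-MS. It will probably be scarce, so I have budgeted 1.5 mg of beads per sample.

Start with 0.5 mg of beads. That comes from 1.25 × 600 pmol ÷ 1,500 pmol/mg and already includes a margin. Tripling it would catch little more tRNA, and even doubling can sacrifice more than half the product signal in a small digest. For a scarce ester, your spare RNA is the better resource.

Anneal 250 µg with probe in 500 µl of 2× SSC (pH 4.8, 50°C, one hour), then cool, capture and wash. Suspend the pellet in 10 µl of buffer plus 11 µl of RNase A (1.5 U/µl in 200 mM sodium acetate). Give it ten minutes at room temperature before adding 2.2 µl of 50% trichloroacetic acid. Spin, spike a fixed aliquot with internal standard, and normalize the combined isomer peaks to that standard and the fraction of supernatant taken.

This guidance rests on limited evidence, so use the ordinary proline product to check 0.25, 0.5 and 1 mg in triplicate. Keep the lowest near-maximal mass, include no-enzyme and unrelated-probe blanks, and move to 500 µg of RNA if the analogue is faint.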